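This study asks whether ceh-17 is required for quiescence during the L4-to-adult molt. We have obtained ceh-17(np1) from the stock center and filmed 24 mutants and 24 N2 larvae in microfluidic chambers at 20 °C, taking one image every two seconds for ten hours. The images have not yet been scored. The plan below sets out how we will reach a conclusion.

**Strains.** The primary comparison will require an additional, outcrossed line. The purchased strain harbors X-linked fln-2(ot611), and its background makes total quiescence look nearly normal, a bias that no sample size removes. We will genotype fln-2 in both strains and all male stocks, backcross to confirmed wild type, and verify retention of np1 and loss of ot611. All three strains will then be recorded concurrently.

**Scoring.** Frames differing from the previous image by under 1% of body size will count as quiescent, subject to calibration with paralyzed and awake larvae. Quiescent runs exceeding six seconds will be sleep bouts. We will report quiescent fraction per ten minutes, bout durations, transitions, lethargus length and activity outside lethargus.

**Homeostasis.** A mixed model, grouped by animal, will test whether genotype changes the dependence of sleep bout length on preceding motion bout length. We expect impairment in both mutant lines.

**Interpretation.** A deficit in totals confined to the outcrossed line will indicate a background modifier. Identifying it as fln-2 would require reintroducing ot611 alone, because crossing also removes other variants.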